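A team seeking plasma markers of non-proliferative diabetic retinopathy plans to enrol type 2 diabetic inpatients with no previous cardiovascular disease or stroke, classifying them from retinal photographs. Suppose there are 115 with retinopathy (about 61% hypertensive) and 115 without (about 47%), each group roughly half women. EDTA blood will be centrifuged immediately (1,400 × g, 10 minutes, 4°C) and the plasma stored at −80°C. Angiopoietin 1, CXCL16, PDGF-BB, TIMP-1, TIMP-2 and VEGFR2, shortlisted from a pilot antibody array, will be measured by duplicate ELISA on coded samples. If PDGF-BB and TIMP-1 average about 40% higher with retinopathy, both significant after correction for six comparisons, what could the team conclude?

I'll start in the patient, where hypertension could raise these proteins independently of the retina. The imbalance is only 14 percentage points, though. Even if hypertension doubled a protein's concentration, the ratio of group means would be 1.61/1.47, or about 1.10. Realistic effects are smaller, so this cannot explain 40%.

The proteins also enter the blood from tissues far larger than the retina. Retinopathy accompanies longer diabetes and kidney disease, which could alter production or clearance, particularly of TIMP-1. That could explain a real share of the difference, limiting its specificity without erasing the association.

Next I follow the blood into the tube. Platelets store PDGF-BB, TIMP-1 and angiopoietin 1. EDTA and immediate spinning prevent the wholesale release that clotting causes, and most platelets are left behind with the cells. Some survive a single 1,400 × g spin in suspension, however, and rupture on freezing and thawing. The ELISA then counts their contents along with the protein that circulated freely.

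Could that create the difference? If platelets supplied half the signal, their contribution would have to be about 80% greater with retinopathy. Differences in platelet count and size are usually far smaller, so with identical handling I would mainly expect higher baselines and more scatter. A large carryover difference should also raise angiopoietin 1. If that tracks both markers, I would check platelet factor 4 and compare fresh plasma spun twice before freezing.

I think the team could conclude that plasma PDGF-BB and TIMP-1, as prepared here, are associated with non-proliferative retinopathy in these inpatients and are reasonable candidate markers. The result would not establish retinal origin, causation or prediction. Their usefulness would depend on how well they distinguish patients in an independent cohort, beyond diabetes duration, HbA1c, renal function and blood pressure.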